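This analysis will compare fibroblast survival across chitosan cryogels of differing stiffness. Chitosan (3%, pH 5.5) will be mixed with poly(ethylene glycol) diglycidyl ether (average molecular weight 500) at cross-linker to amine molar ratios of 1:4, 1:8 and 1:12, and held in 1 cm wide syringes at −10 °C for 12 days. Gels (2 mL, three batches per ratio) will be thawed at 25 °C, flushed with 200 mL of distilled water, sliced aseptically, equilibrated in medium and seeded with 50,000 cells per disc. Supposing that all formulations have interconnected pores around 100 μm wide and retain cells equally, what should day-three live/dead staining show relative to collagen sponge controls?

I want to know first whether anything toxic remains when the cells arrive. Epoxides react slowly with mostly protonated chitosan in the cold, so conversion may be incomplete, even though freezing concentrates the reactants for 12 days. With roughly 0.15 M amine, the 1:4 gel starts with about 40 mM cross-linker, which would be harmful if much of it stayed free.

However, this cross-linker is small and water-soluble, and it should diffuse out of thin pore walls in seconds to minutes. Flushing 100 gel volumes through connected pores, then equilibrating in medium, should lower its concentration by orders of magnitude. I would roughly need a percent of the starting amount to remain free before worrying, and that is unlikely after such a wash. Epoxides attached at one end will survive washing, but they cannot diffuse into cells, and they can react with nearby amines or medium components. I don't expect them to cause appreciable killing. Equilibration in buffered medium also deals with the residual acidity.

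My other concern is attachment. Chitosan lacks collagen's integrin-binding sites, and PEG adds none, so equally retained cells need not spread equally. To change survival, though, this would have to leave many cells without any anchorage for days. Fibroblasts on poorly adhesive surfaces usually attach to one another and to their own matrix, and clusters confined to 100 μm pores are too small to develop substantial dead cores.

On day three I therefore expect predominantly live, green cells with few dead ones at all three ratios, with a live fraction close to that in collagen and no marked trend with stiffness. The visible difference should be rounder, more clustered cells on chitosan, and more spread, possibly more numerous cells on collagen.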